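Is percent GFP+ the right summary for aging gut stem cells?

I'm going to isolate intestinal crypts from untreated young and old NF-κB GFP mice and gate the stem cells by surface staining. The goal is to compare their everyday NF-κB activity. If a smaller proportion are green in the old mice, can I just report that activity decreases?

You're comparing ages using only the fraction above a fluorescence cutoff, which needn't mirror average activity. In marrow blood stem cells of one NF-κB GFP line, that fraction goes down with age as endogenous readouts go up. The same isn't established for intestine, so check yours. Note percent GFP+ while sorting all the stem cells from each fresh preparation, then quantify several NF-κB target transcripts, including Il6, in them. If the age trends conflict, percent GFP+ won't do alone. Claim a decrease only when the transcripts collectively support one.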